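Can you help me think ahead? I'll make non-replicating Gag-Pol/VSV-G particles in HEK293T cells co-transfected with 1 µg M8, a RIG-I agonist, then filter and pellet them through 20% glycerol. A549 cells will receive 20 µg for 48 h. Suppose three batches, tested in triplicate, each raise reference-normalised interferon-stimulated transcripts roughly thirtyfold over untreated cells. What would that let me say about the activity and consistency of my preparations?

A thirtyfold rise is far beyond ordinary qPCR scatter or plausible drift in a reference gene, so I'd take the response as real. My first question is what in the preparation produces it.

The cells receive Gag-Pol, VSV-G, vesicles and some residual plasmid DNA along with M8, and an untreated control cannot separate these. Could they account for most of the response? The particles don't replicate, so they generate no viral replication intermediates. A549 cells respond strongly through RIG-I but comparatively weakly to DNA and endotoxin, and pelleting through glycerol should leave behind most soluble interferon from the producer cells. My rough expectation for empty particles is therefore no induction to a few-fold, with a sustained thirtyfold rise at 48 h much less likely. M8 is the probable driver, although demonstrating that would take matched particles made without it. Either way, the preparation itself would be active.

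I also wonder how much the agreement between batches tells me. Interferon-stimulated transcripts can plateau, so batches differing severalfold in potency could look alike if 20 µg is near saturation. I can't tell that from one dose. It wouldn't undermine the finding that each batch works at this dose, but it would matter if I wanted to use less or claim equal potency. A short threefold dilution series would settle it.

So I would say that all three preparations are biologically active and reproducibly induce interferon-stimulated genes about thirtyfold in A549 cells at 20 µg and 48 h. That supports consistent production at the working dose and is what I'd expect from functional M8 delivery. I would add the empty-particle comparison before stating that the response is specifically due to M8, and the dilution series before calling the batches equally potent.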